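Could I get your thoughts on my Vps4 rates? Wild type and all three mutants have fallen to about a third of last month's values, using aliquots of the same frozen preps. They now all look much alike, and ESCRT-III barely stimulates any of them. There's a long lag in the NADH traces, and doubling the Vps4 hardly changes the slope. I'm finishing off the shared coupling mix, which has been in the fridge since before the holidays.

Your coupling mix has very likely gone off. The lag and unresponsiveness to extra Vps4 indicate that coupling is rate limiting, which hides both mutant differences and stimulation.

1. Add about 50 µM ADP to a reaction without Vps4. Absorbance should fall by about 0.3 (1 cm path) within seconds. A slow fall confirms the problem.
2. Make new mix with fresh pyruvate kinase, lactate dehydrogenase, PEP and NADH, including potassium and magnesium.
3. Rerun wild type. Doubling Vps4 should at least double the slope, and stimulation should return. If rates stay low despite fast ADP consumption, try fresh ATP, then another protein aliquot.

Repeat the affected measurements, since they cannot be rescaled, and warn the other users. In future, freeze PEP and NADH in aliquots and add the enzymes on the day.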